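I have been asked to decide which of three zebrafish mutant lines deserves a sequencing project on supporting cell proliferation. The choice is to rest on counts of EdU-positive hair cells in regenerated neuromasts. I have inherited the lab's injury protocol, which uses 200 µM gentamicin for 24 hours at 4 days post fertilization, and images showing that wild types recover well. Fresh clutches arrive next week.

My ranking will only mean something if the assay detects the wild-type response, and that depends mostly on when EdU is present. My instinct is to add it once the gentamicin is gone. But proliferation peaks around 12 to 21 hours after acute injury, which would be inside our exposure. Precursors already past S phase would give me unlabeled hair cells. Wild types could then look like uninjured fish, and a defective mutant would look no worse.

So I will label while the damage is happening.

1. For each line and its wild-type siblings, I will record starting hair cell numbers, since neuromasts tend to grow back to their former size.
2. I will combine 500 µM EdU with the 200 µM gentamicin for the whole 24 hours. Uninjured groups will get just EdU.
3. At washout I will fix part of every group to count survivors.
4. The remainder will go into plain medium, some for 24 hours and most for 48.
5. I will stain for EdU, otoferlin and nuclei, image a fixed set of neuromasts by confocal, and average double-positive cells per larva.
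6. I will also subtract each group's washout mean from its final hair cell counts, to measure regrowth without relying on EdU.

Before ranking anything, I need injured wild types to exceed uninjured ones, which may have around four labeled hair cells per neuromast from growth alone. Regrowth without extra label would send me back to the timing. The evidence against late labeling is only qualitative, and division may continue after washout, so spare wild types can get a late pulse as a check.

Finally, I will stain for cleaved caspase-3. A shortfall that grows between the two chases could reflect dying cells. I will favor a line whose deficit appears early and is not explained by death or small neuromasts.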